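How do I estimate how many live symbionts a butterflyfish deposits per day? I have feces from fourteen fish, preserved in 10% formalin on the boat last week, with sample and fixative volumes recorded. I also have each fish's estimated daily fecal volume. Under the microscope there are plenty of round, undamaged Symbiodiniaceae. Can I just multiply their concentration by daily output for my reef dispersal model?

First find out how many were alive at fixation. Dead symbionts can look undamaged, so your calculation would probably inflate delivery. Your preserved tubes may still hold the answer, because Symbiodiniaceae fixed alive in 10% formalin reportedly keep excluding trypan blue, while those already dead admit it.

Homogenize for about five seconds in a fume hood and filter through 120 µm and then 20 µm mesh. Mix three parts filtrate with two parts 0.4% trypan blue, wait five minutes, and make eight hemocytometer counts. Score golden-brown symbionts as live and blue ones as dead. Then calculate:

Daily delivery = brown cells per mL in the chamber × 5/3 × (feces volume + fixative volume)/feces volume × daily fecal volume in mL.

Average across fish, keeping any zeros.

Evidence for this staining behavior is limited, so fix healthy cells, heat-killed cells and known mixtures, store and process them like your samples, and check that they score correctly. Settle for intactness only if these controls fail to separate. Label your model input as dye-excluding cells, since demonstrating growth takes unfixed material.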